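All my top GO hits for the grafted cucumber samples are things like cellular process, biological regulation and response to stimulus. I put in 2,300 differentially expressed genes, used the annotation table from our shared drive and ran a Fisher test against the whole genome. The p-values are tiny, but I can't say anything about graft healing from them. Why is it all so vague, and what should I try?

Most likely the annotation table is too shallow, perhaps a GO slim, and sorting by p-value also favors huge categories.

- Count its distinct terms. A few hundred or fewer suggests a slim, so reannotate with eggNOG-mapper or Arabidopsis orthologs. If there are thousands, specific hits may just be further down.
- Use genes tested for differential expression as the background, since the whole genome makes ordinary expressed genes look enriched.
- Split up and down genes by time point, since pooling 2,300 blurs different responses.
- Test terms with 10 to 500 genes and rank those passing FDR 0.05 by fold enrichment, or use topGO's weight01 to favor specific terms.

If it stays vague, run ranked GSEA with wounding, auxin, cambium, xylem and phloem gene sets drawn from published grafting studies.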